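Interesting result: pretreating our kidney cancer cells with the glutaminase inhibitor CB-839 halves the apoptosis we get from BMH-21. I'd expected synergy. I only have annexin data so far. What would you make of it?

The protection is plausible. My best guess is that CB-839 slows growth and ribosome production, perhaps through reduced mTORC1 activity, leaving cells less vulnerable to Pol I inhibition. In p53 wild-type cells, it could also weaken the RPL5/RPL11 signal that stabilises p53. Your dose may also have become insufficient, since glutamine withdrawal can stop a usual dose of CX-5461 from even lowering pre-rRNA, though that may not extend to BMH-21 or glutaminase inhibition. Alternatively, death may just be delayed, or undercounted because cells have detached or disintegrated.

First, find out whether more cells really survive. Run vehicle, each drug and the combination, measuring annexin with a viability dye and absolute live counts at 24, 48 and 72 hours, including floaters. Then wash out and replate for colonies over 10 to 14 days. Normalise the combination to CB-839 alone and BMH-21 to vehicle. A higher surviving fraction means real protection, while equal colony loss suggests delayed death or lasting arrest.

For mechanism, measure EdU and phospho-S6 after pretreatment, then 47S pre-rRNA, RPA194 and p53 after three to six hours of BMH-21, and cleaved PARP at 24 hours. Unchanged RPA194 degradation would show that BMH-21 still reaches its target. If pre-rRNA does not fall relative to CB-839 alone, titrate BMH-21 upwards before inferring a downstream block. Restored killing with 1 to 2 mM dimethyl alpha-ketoglutarate would tie protection to glutaminolysis, and similar protection from palbociclib would implicate slower cycling.

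Before giving up on synergy, try a small dose matrix with simultaneous dosing and with BMH-21 first, since this kind of antagonism often depends on order.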